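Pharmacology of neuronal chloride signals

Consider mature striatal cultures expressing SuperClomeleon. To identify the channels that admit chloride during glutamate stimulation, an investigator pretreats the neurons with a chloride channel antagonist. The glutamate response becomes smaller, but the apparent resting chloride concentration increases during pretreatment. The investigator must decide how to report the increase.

Although acid mimics chloride at this sensor, the increase may be genuine. An antagonist can depolarize neurons, and once voltage is positive to the chloride reversal potential, chloride enters by the pathways still available.

Two controls should precede interpretation. First, repeat the pretreatment with external chloride reduced to about 8 mM by gluconate substitution. Influx should disappear, whereas a persisting signal suggests pH or optical interference. Second, measure the antagonist's effect on membrane potential in current clamp. These controls provide support rather than proof, and holding voltage fixed tests whether depolarization is responsible.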